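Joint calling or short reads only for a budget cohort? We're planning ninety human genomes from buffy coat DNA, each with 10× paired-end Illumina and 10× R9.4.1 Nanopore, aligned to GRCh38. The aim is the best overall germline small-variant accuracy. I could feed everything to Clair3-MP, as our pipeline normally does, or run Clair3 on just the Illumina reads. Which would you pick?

Best answer: Pooling noisy observations with cleaner ones can backfire, provided the cleaner ones were sufficient already. With 30× Illumina, for example, shallow Nanopore has little to fix, and its inconsistent indels in repeats can leave you worse off.

Your Illumina depth is only 10×, though. Many heterozygous sites will have too few reads carrying the alternative allele, so even imperfect extra reads supply evidence that you lack.

Go with Clair3-MP. Below roughly 15× Illumina, combining pays even with 10× Nanopore, and at your depths it may halve the overall error. Experience varies between labs, so confirm the gain in your ordinary truth-sample validation, and call both read sets jointly as you normally would.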